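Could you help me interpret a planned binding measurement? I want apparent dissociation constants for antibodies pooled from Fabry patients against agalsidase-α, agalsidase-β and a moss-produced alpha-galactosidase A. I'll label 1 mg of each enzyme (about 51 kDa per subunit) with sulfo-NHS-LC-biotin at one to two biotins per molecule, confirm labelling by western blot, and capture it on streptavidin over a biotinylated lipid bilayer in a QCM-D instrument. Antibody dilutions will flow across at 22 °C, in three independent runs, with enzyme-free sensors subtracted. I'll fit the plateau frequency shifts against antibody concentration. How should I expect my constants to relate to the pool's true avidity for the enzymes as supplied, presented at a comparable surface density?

I'll start with the enzyme leaving its vial and meeting the biotin reagent. Could labelling damage it enough to change binding? One or two biotins are spread among many surface amines, so any particular epitope remains untouched on most molecules. The catalytic residues are aspartates, which this reagent does not target, and antibody binding does not require turnover anyway. Even losing a fifth of the epitopes would mainly lower the maximum signal. To shift the constant severalfold, I would need widespread unfolding or near-complete modification of a dominant epitope, both unlikely with such light labelling.

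Next, some material gets left behind. Unlabelled enzyme washes past the streptavidin, and any free biotin surviving cleanup occupies capture sites. Both reduce loading without changing what the captured enzyme is, and the frequency shift during capture lets me match densities across the three products. The retained enzyme sits on a flexible tether above a bilayer that resists adsorption. Antibodies can bridge neighbouring molecules there, but that belongs to the avidity you want to measure.

Then I follow the antibody. Flow replenishes what binds, and the enzyme-free sensor accounts for bulk effects and most nonspecific sticking. The remaining shift includes coupled water, but a roughly constant water contribution scales the curve's height without moving its midpoint. Tight binders approach equilibrium slowly at low concentrations, so stopping early would overstate the constant, but you are fitting plateaus, which addresses that provided the traces have really levelled off.

I would expect your constants to approximate the pool's true avidity for the supplied enzymes at that density and 22 °C, without a substantial bias from biotinylation. Each will be an effective average over a polyclonal mixture, expressed in terms of whichever antibody concentration you enter, so use specific IgG for an absolute value. Comparisons among the three enzymes at matched loading should be sound.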